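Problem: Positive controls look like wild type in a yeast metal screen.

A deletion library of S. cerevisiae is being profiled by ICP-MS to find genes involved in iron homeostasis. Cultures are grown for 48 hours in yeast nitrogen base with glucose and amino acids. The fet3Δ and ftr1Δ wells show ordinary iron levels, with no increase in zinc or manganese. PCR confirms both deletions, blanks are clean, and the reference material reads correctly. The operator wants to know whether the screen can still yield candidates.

Well-nourished yeast can hold essential metals steady despite defective iron uptake, while molybdenum, which it does not need, rises. Normal Fe, Cu, Co, Mn and Zn therefore do not show that the controls failed. Look at Mo before discarding the run.

Limits: The Mo-only profile is known from a single synthetic-medium screen, and its mechanism is unsettled. Uptake mutants can show low Fe or Cu in other settings. Do not assume that the marker works in buffered or iron-poor media, or in organisms that use Mo.

Remedy:

1. Establish that the response occurs in your hands. Make sure the medium has enough molybdate for cellular Mo to be quantified. Compare fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with untreated wild type, keeping your usual harvest and washes. Inspect Mo, Fe and Cu.

2. Collect those three elements together with K, Mn, Mg, P, S and Zn, including Co and Cd where supplied. Use four cultures per strain if possible, as about half the hits may escape without replication.

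3. Remove biomass and plate effects and calculate Z = (strain value − reference median) / robust standard deviation. Flag Mo above about 3.5, and also Fe or Cu below about −3.5. Tune the thresholds by control recovery and false discovery rate. A whole library should give a few dozen Mo hits.

4. Suspect iron uptake, iron handling or copper supply first when Mo is high, even if iron is normal. Mitochondrial dysfunction is the chief alternative and is favored by low K and Mn. Low Mg, P and Co point toward the vacuolar ATPase.

5. Confirm iron status before investigating molybdate or sulfate transport. Assay growth with an iron chelator, iron-regulon expression, and restoration of growth and Mo by iron or copper. Test respiration on glycerol with and without each supplement, and note spent-medium pH.

Confirmation is essential because some mitochondrial and general transcription mutants also raise only Mo. Normal Mo does not clear a gene.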